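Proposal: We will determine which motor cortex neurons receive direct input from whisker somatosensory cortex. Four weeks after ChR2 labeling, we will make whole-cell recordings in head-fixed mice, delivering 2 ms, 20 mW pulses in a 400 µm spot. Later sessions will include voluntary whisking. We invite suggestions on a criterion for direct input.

Review: The criterion is open, and the customary one was developed in a different preparation. Borrowed tests bring along doses and corrective steps that may suit only their original conditions. Here you would probably borrow micromolar TTX with 4-AP from slices. That could leave deep cells firing, making indirect input look direct, and would expose the cortex to a needless convulsant.

In vivo, at your light level, direct EPSPs persist in TTX alone and indirect ones vanish, although nobody has established why slices differ. Please specify baseline latency measurements, then 1 mM topical TTX by itself, then identical stimuli once current injection fails to evoke spikes. Use about 15 cells to choose the pre-drug latency that best divides persisting from abolished responses, allowing that it may fall below 5 ms, since responses in whisker motor cortex are especially fast. Provided that the groups separate well, apply that cutoff without drugs in the whisking sessions, under the same light.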